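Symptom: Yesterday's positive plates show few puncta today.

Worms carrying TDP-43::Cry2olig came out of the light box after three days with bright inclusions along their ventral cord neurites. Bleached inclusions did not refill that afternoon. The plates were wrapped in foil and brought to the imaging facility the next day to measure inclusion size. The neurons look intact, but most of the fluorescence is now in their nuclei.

Likely cause: The inclusions dissolved overnight. They can show no recovery from bleaching after six hours of darkness and still disperse at roughly twelve. Failure to refill only excludes fast exchange, since material with a six-hour half-life loses just 0.2% per minute.

Immediate fix: Induce fresh animals so that illumination ends as your microscope booking begins, and finish within six hours. Label today's images as recovery samples.

Lasting fix: The twelve-hour estimate is rough and labs disagree about reversal, so time it in your own line.

1. Prepare separate plates for 0, 1, 6, 12, 16 and 24 hours of darkness, because imaging with blue light can restart clustering. Include Cry2olig-only worms.
2. Count inclusions within 20 micrometers of the cell body along the neurite.
3. At each time, subtract the mean for age-matched worms that were never illuminated. Divide by the corresponding difference at lights-off.
4. Book size measurements for the period when this fraction stays close to one.

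Repeat the series if you change expression level or introduce a disease mutation, as either may lengthen the lifetime.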